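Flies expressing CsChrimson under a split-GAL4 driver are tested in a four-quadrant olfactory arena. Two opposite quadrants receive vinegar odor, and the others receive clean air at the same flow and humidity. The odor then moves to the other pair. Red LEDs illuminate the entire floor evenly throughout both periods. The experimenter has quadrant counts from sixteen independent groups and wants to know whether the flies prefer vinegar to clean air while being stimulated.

The right reference follows from listing what can make one pair of quadrants fuller than the other. Define PI = (flies in stimulus quadrants − flies in the others) / total. In a simple additive model, the first period gives

PI₁ = V + L + P + noise,

where V is the preference of interest, L comes from any difference in illumination between the pairs, and P is a fixed positional bias. Moving the stimulus reverses the positional term:

PI₂ = V + L − P + noise.

The average therefore has expected value V + L, provided any lighting difference travels with the stimulus.

When the stimulus is red light in two quadrants, it does travel, and L cannot be assumed to vanish. Limited evidence indicates that empty split-GAL4 flies carrying the effector can seek red light, even when empty conventional GAL4 flies do not. In that design, one subtracts the matched empty split-GAL4 score, since a raw zero may conceal avoidance.

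Here, however, the whole floor is evenly lit. A fly gets the same light wherever it stands, so liking red light cannot favor either pair. Thus L = 0, the average estimates V, and the ordinary test against zero is correct.

1. Compute PI, with the vinegar quadrants as the stimulus, over the same final window of each period.
2. Average the two periods within each group, giving sixteen values.
3. Find their mean m and standard deviation s. The standard error is s/√16.
4. Calculate t = m/(s/4) with 15 degrees of freedom, or form the 95% interval m ± 2.13 × s/4.
5. Report a preference for vinegar if the interval lies above zero, and for clean air if it lies below. An interval spanning zero leaves the direction unresolved.

This answers the experimenter's question about which air stream these flies choose during stimulation.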